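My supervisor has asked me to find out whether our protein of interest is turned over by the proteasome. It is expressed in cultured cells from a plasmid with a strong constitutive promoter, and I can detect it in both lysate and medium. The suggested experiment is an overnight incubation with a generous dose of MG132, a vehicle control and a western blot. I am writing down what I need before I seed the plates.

What does a band actually report? At steady state it follows P = t × m / (d + s), with m for mRNA and t, d and s for the translation, degradation and secretion rate constants. I want to change only d, but a borrowed promoter does not shield m. Harsh, prolonged MG132 can reduce it enough to leave severalfold less protein in lysate and medium.

So RT-qPCR on every blotted condition is my priority. I will remove plasmid DNA with DNase, run controls lacking reverse transcriptase, confirm stable references and compute 2^(−ΔΔCt). I will begin with 1–10 µM for 2–8 hours, looking for the least treatment that gives polyubiquitin buildup with healthy cells and unchanged transcript. I will blot the insoluble pellet too.

Should message and protein fall together, I will call the blot inconclusive and do a brief chase, confirming with epoxomicin. An unrelated reporter in the same vector would reveal a promoter-level or global effect.

This reversal has only narrow support, and expression sometimes increases, so I must measure it myself.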